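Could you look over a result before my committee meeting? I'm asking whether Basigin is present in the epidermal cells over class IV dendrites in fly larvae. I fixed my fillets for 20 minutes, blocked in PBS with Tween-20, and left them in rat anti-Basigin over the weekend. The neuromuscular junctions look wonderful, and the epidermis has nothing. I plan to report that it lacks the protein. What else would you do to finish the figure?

Your antibody went on after the fixative. That order can erase epidermal Basigin staining while leaving junctions brilliant, so they cannot back up your negative.

Dissect new larvae and incubate them unfixed in primary, starting at 1:100 in detergent-free saline, for 15 minutes at room temperature. Rinse three times in PBS, then fix for 18 minutes in 4% paraformaldehyde. Keep Tween-20 for later steps and avoid Triton X-100. Look for epidermal cell outlines against fixed-first and no-primary controls. Live labeling can cluster proteins, so verify any pattern with a GFP trap.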